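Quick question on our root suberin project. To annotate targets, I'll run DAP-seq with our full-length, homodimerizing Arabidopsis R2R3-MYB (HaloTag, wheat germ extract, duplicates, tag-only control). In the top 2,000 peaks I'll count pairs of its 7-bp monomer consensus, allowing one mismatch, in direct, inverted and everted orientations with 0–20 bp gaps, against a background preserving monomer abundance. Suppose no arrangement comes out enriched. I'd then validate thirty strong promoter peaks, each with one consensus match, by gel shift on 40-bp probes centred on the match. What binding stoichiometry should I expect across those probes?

One match per probe and no enriched pairs would seem to predict one protein per DNA, but that depends on what your search could have missed. Low power is an unlikely explanation, because 2,000 peaks should readily reveal a common arrangement of recognisable sites against your background. Nor would I blame the expression system first. A tag or bead attachment can hinder dimerization, but your protein is full length and nothing you describe suggests it has lost that ability. A partner site more than 20 bp away could matter in genomic fragments, although it would fall outside your probes.

The assumption I would doubt is that each subunit of a dimer reads the monomer consensus. When two MYB domains pack closely on DNA, their footprints can overlap, and contacts between them or changes in groove shape can alter the bases they prefer. Your search excludes overlaps, along with any half-site differing at two or more positions. A strong dimer element could therefore be scored as a single match. Centring that match in 40 bp leaves about 16 bp on either side, enough to carry the unrecognised partner site into your gel shift. Choosing strong peaks may even favour such elements.

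A stable dimer could also bind through one subunit while the other touches DNA nonspecifically or stays free. That would produce two proteins per probe with no paired motif at all, so the negative search cannot establish monomeric binding.

I would expect a mixture across the thirty, with some probes bound mainly as monomers and others, possibly many, carrying two subunits per DNA. I am fairly confident that assuming uniform 1:1 binding is unsafe, but the proportions depend on flanking sequence, concentration and dimer stability, and cannot be predicted from these counts. Since a lone shifted band does not reveal its composition, run the shifts with a mixture of two differently sized versions of your MYB at subsaturating concentration. An intermediate band would identify complexes containing both.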